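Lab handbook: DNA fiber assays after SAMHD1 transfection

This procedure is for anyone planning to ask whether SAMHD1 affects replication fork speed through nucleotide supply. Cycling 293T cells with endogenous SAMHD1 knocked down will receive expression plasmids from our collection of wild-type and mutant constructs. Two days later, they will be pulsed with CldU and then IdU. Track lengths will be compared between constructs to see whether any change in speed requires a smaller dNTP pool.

Use the catalytic-site mutant D207N as the hydrolase-dead control, and do not substitute the allosteric-site mutant D137A. This choice matters more than any other in the design. Despite its reported defects as a purified enzyme, overexpressed D137A reduces dNTPs in this system to a level between vector and wild type. If it also slowed forks, you could mistakenly rule out nucleotide supply.

1. Transfect empty vector, wild type, D207N and D137A in parallel. D137A is included because its behavior is not the same in every laboratory, and you need to know what it does in your cultures.

2. Seed matching dishes for fibers and for extraction from each transfection. Keep CldU and IdU out of the extraction dishes, since thymidine analogs can disturb the pools.

3. At 48 hours, label the fiber dishes and harvest the others. Divide each harvest between a dATP assay and a SAMHD1 blot, because a poorly expressed mutant can look inactive.

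4. Perform three independent experiments, so that a partial drop can be distinguished from variation between transfections.

5. Confirm that wild type reduces dATP and that D207N stays level with vector. If either condition fails, fix the experiment before interpreting it, as you have no reference for the other samples.

6. Classify D137A. If its dATP is below vector, analyze its fibers as coming from depleted cells. If its dATP equals vector and its band is comparable to wild type, stop expecting partial depletion under your conditions.

7. Measure track lengths for every construct. Variants with similar pools can differ in downstream functions, so dATP cannot stand in for fork speed.

Whichever way D137A falls, decide whether a change in fork speed needs hydrolase activity by comparing the wild-type fibers with the D207N fibers.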